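A patch of Pichia yeast, engineered to secrete abundant protein when fed methanol, can stain just as darkly for that protein without any methanol. Probably a trickle of production collects on the test membrane until the stain saturates.

Cultured cells with disabled calcium channels hold a similar surprise. They show no calcium entry in the standard assay, yet still produce calcium pulses, probably fed by an undetected influx. In both cases, a responsive readout seems to make much of very little.

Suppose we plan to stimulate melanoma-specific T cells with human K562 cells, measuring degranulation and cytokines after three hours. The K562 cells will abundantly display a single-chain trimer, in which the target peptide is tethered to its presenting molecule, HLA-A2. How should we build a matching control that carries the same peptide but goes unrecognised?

This control asks a slightly altered molecule to stand for none at all, and whatever activity survives can be magnified. Plentiful trimer resembles the accumulating yeast protein, while T cells, like calcium pulses, need little input. The baseline could rise, making specific recognition look smaller than it is.

Which alteration suffices has to be learned by experiment. The familiar K66A substitution can leave recognition, and can lower surface expression despite the tether. Start instead with V152E, changing valine 152 of the mature heavy chain to glutamate. It silences two unrelated T-cell specificities when displayed on hamster cells, so this receptor and host need their own check. Match its surface level to wild type in high-expressing clones, and accept it only if the degranulation marker CD107a and the cytokines IFN-γ and TNF all fall to the levels seen with untransfected K562.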